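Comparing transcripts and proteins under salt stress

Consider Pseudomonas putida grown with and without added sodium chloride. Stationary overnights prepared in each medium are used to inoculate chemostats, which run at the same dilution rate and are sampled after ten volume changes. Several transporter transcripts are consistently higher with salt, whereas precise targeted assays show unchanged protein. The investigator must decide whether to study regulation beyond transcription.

Such measurements pair short-lived mRNA with protein accumulated over generations. Within a doubling or two of inoculation, controls may still hold target proteins induced in their own overnight culture, concealing a real response even when preculture media were matched. Ten volume changes, however, amount to about fourteen doublings, so essentially no inoculum protein remains in these vessels. The ordinary interpretation therefore stands. Treat the transporters as candidates for post-transcriptional regulation, and compare their synthesis and turnover between conditions, for example by pulse-chase isotope labeling.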